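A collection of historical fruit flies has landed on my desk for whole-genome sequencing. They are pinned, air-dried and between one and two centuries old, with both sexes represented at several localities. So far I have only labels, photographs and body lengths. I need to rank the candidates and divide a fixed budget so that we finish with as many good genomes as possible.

My instinct is to rank by size, but surviving DNA seems to depend more on preservation than on original weight. Larger flies possibly spend longer decomposing before they dry out. I'll therefore put males first wherever either sex would serve, as their milligram of tissue can be enough. Most contingency money goes to females, assuming a third to a half will come out weak. Support for this is thin, with mixed reports elsewhere, so I need a low-depth pilot. If insert length, mapping and duplication show no female disadvantage within collections, I'll reallocate.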